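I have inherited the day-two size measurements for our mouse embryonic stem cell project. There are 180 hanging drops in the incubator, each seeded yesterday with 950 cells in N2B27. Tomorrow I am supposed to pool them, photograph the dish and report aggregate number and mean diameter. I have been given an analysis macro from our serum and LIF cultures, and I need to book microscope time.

What should I expect in that dish? The macro was built for cultures where a drop makes one large aggregate. In N2B27, my 950 cells will probably be divided unevenly among several, so I could face hundreds more objects than drops. The old debris threshold might silently remove many of them.

My most useful step comes before pooling, while I can still tell which objects shared a drop. I will image ten undisturbed drops and average their counts to get k. Support for this behaviour is limited and gives no dependable number, so I cannot look k up. My forecast will be 180 × k × the fraction I recover, and the average aggregate will have started with no more than 950/k cells.

Those pictures will also set the magnification, number of fields and a threshold that retains the smallest real aggregates. I had better book a long session.

I will hand over per-drop counts and a complete diameter histogram alongside the mean. If the macro finds about 180 objects when I forecast far more, I will look for transfer losses, fusion or excessive filtering.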